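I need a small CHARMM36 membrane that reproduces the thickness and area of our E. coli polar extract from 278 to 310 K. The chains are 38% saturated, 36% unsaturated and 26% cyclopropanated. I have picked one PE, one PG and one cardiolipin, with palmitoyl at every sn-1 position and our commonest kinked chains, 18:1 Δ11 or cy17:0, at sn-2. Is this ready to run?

Your choice raises saturation to 50% and discards minor chains, both of which can over-order a cold bilayer. Use 70% POPE, 25% PG carrying two cy17:0 cis-9,10 chains, and 5% cardiolipin carrying two palmitoyls, one oleoyl and one cy17:0. Leaving palmitoyl off PG restores 38% saturation. Oleoyl (18:1 Δ9) deliberately replaces native Δ11 because its more central kink offsets the missing variety. Labs report mixed results, so check area, thickness and tail order against a full-composition simulation across your range, with microsecond replicates at 278 K.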